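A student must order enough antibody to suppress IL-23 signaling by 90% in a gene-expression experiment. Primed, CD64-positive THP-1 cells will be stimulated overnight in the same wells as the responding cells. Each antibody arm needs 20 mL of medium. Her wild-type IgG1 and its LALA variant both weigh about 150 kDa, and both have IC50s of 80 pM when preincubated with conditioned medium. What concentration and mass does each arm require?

**1. Most people would first multiply 80 pM by nine for both arms. Why does that fall short?**

With a Hill slope of one, IC90 = 9 × IC50, but the IC50 must suit the assay. Cytokine continually released beside responders appears harder to intercept than a preincubated pool. Expect LALA to rise roughly tenfold, to 800 pM. Wild type should remain near 80 pM because CD64 anchoring compensates. At 720 pM, LALA would block only about half the signal, and the leftover signaling could be mistaken for a direct Fc effect on gene expression.

**2. What should she budget?**

Mass in µg = nM × mL × 0.15. Wild type needs 0.72 nM, or about 2.2 µg. LALA needs 7.2 nM, or about 22 µg. Its shift could be 5-20-fold, so she should allow 44 µg, plus pilot material.

**3. What must she confirm first?**

The shift has narrow supporting evidence, and her slopes may differ from one. She should titrate both antibodies in her co-culture, using twelve threefold dilutions from 150 nM, and take each IC90 from a four-parameter fit.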